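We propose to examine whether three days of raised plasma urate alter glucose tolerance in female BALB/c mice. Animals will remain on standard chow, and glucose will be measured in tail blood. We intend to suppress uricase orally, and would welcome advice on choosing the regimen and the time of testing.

Review. This design needs a partial block to move a downstream quantity, yet surviving activity often suffices. Worm lamin lacking some phosphorylation sites still washes out of nuclei normally, possibly for that reason. Surviving uricase might likewise hold urate steady, falsely clearing it of any effect on glucose.

Your strain needs checking, especially as published outcomes conflict. In ICR mice, oxonic acid gavaged at 1.5 g/kg twice daily for up to three days can produce no detectable rise at four hours. Adding 1.5 g/kg inosine reaches merely 120 µM or so. Kunming mice can respond to inhibitor alone, 250 mg/kg daily for a week, with kidney injury.

Please don't scale from injections. Choose after piloting saline, each agent and both, sampled at one, two, four and eight hours.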